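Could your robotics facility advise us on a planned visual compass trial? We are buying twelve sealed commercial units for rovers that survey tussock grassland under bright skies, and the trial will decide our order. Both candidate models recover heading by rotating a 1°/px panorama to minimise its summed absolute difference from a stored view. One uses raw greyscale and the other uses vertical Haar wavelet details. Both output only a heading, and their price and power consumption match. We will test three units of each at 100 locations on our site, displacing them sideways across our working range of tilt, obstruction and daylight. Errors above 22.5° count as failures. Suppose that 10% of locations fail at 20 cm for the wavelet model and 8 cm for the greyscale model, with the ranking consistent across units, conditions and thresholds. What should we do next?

On those numbers, the wavelet model can stray two and a half times as far from a stored view before one location in ten fails. That seems physically reasonable to me. Raw greyscale matching responds to broad changes in brightness, while wavelet details emphasise local edges, which can stay recognisable as the light shifts.

I would hesitate to credit the wavelets themselves, because the two products may also have different lenses, sensors, exposure control or firmware. Under bright skies, better handling of glare could account for much of the gap, and a sealed unit that reports only a heading gives you no way to tell. But you are buying the whole unit. If its advantage comes from a better lens, that lens will be in all twelve, so the uncertainty has no bearing on the order.

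I would be more concerned by an advantage that belonged to the trial and disappeared in service. One unusually good or badly aligned unit could produce that, but the ranking holds across three of each. Kinder light or a more level mounting for one model is also an unlikely explanation, since the ranking holds across your daylight and tilt conditions. Nearby tussocks could trouble an edge-based compass, because their outlines shift quickly as the rover moves sideways, yet you will have tested exactly that movement at 100 locations on your own ground, with obstruction included. Nor does the result depend on greyscale errors falling just beyond 22.5°, since other thresholds give the same winner.

The 20 cm figure describes tolerance at a 10% failure rate, so I would expect some bad headings at that distance. The greyscale model reaches the same rate much sooner, however, and offers no saving in price or power to compensate.

If the trial comes out as you describe, I am confident that it has answered your purchasing question. Order the twelve wavelet units.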